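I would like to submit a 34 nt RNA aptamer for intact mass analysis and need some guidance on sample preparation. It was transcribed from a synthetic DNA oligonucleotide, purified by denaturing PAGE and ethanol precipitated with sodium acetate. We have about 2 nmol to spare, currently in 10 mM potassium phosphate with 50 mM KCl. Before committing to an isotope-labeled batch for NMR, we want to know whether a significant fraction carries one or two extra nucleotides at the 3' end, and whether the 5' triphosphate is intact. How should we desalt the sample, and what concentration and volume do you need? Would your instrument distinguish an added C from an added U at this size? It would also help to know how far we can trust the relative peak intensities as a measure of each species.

Intact mass should show both the extra nucleotides and the triphosphate, and 2 nmol is plenty. The main job is removing sodium and potassium, whose adducts (+22 and +38 Da) split the signal.

I would precipitate 1 nmol from 2.5 M ammonium acetate with three volumes of ethanol, repeat, and wash twice with cold 80% ethanol. Phosphate can coprecipitate, so first exchange the buffer on a 3 kDa centrifugal filter with three rounds of 100 mM ammonium acetate. For ion-pair LC-MS, the filter alone, finished with two water rounds, usually suffices. A typical submission is 20 µl at 20 µM in nuclease-free water, frozen in a low-binding plastic tube. Include the sequence, and mention any G-quadruplex, since these hold potassium tightly.

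At about 11 kDa, additions are easy to see: 305 Da for C, 306 for U, 329 for A and 345 for G. Distinguishing C from U is much harder because their isotope envelopes almost coincide. High-resolution data with isotope fitting can assign a clean single species, but don't count on it for a mixture. If the identity matters, RNase T1 digestion should give a small 3' fragment where 1 Da is clear.

The diphosphate and monophosphate appear 80 and 160 Da below the triphosphate. Avoid heat and acid during preparation. Some loss can also occur in the ion source, which you can recognize because it falls at gentler settings.

Treat intensities as semiquantitative. N, N+1 and N+2 ionize similarly enough to tell 5% from 30% when summed across charge states, but phosphorylation states compare less reliably. Cross-check lengths on a long 20% denaturing gel, including crude transcript if you have any, because your band excision may have removed extended products that a preparative gel will retain.

If extension is substantial, order the template with 2'-O-methyl groups on its two 5'-terminal residues and test it unlabeled first. A 3' ribozyme is the fallback, though it consumes labeled NTPs.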